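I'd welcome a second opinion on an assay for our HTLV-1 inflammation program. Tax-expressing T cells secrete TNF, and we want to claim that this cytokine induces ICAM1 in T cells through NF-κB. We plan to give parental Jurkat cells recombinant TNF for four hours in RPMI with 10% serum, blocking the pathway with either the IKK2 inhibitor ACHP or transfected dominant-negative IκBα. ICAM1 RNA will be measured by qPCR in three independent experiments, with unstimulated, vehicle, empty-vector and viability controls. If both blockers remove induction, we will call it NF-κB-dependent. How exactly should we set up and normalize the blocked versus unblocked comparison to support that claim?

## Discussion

Jurkat cells generally activate NF-κB in response to TNF, and four hours is reasonable for ICAM1 RNA. Blocking NF-κB can turn TNF into a death signal, but the short exposure and your viability controls make that a small concern. ACHP could hit other kinases, which is why the genetic blocker is useful.

The two blockers do not reach the same cells, though. ACHP reaches essentially all of them, whereas transient transfection usually reaches only part of a Jurkat culture. The untransfected cells still respond to TNF, and their RNA ends up in the same tube. If 30% received a perfect blocker, about 70% of the induction would remain, and your rule would reject a real dependence. Neither empty vector nor a reference gene corrects that, so I think this is the one substantial risk.

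I would therefore put a fluorescent marker on both plasmids, sort live positive cells about a day after transfection using identical gates, and let them recover. Split each population into wells with and without TNF. For the drug arm, pretreat with ACHP or matched vehicle for about an hour and split likewise, keeping the drug present. That gives eight conditions per experiment.

Subtract the mean Ct of two stable reference genes from the ICAM1 Ct. Because blockade may lower basal ICAM1, calculate log2 induction within each background as unstimulated ΔCt minus TNF ΔCt. Then compare induction for ACHP against vehicle, and for dominant-negative IκBα against empty vector, paired by experiment. Report the three differences with their confidence interval, since a nonsignificant response under blockade does not itself show inhibition.

With that sorting step, go ahead. If both controls induce clearly and both blockers bring log2 induction near zero, you can call TNF induction of ICAM1 RNA NF-κB-dependent in Jurkat cells.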